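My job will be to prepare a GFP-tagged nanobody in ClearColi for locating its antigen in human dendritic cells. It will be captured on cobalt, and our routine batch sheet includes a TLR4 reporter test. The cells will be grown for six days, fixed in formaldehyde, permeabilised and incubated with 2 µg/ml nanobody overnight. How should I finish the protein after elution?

I notice that a single-receptor assay is vouching for material bound for cells with a whole range of sensors. Such an assay says nothing about activity that takes another path. ClearColi protein can pass it while carrying stimulants, probably lipoproteins, that mature dendritic cells. In a live culture this might change my antigen's abundance or position, and I would want polymyxin B treatment followed by CD14-rich monocytic reporters.

But maturation takes a living cell, and mine will be fixed before they meet the nanobody. The contaminants may well be in the tube, yet they cannot start signalling or move a cross-linked antigen.

The ordinary finish will do. I will dialyse into PBS, check a gel, measure the concentration and freeze aliquots, then stain at 2 µg/ml with the usual specificity control.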